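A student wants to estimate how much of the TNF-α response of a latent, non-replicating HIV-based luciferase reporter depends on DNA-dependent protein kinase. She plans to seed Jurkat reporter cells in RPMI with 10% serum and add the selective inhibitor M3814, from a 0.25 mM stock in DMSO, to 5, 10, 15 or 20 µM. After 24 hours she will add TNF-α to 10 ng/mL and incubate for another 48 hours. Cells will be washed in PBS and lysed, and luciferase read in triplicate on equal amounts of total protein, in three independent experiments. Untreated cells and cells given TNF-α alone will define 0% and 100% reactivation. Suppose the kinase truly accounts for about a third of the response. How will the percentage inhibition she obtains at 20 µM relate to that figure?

The percentage inhibition measures the kinase's contribution only if the treated wells differ from the TNF-α control in kinase activity alone, so the dilution needs checking. Reaching 20 µM from a 250 µM stock is a 1 in 12.5 dilution, which puts 8% DMSO in the culture. The 5, 10 and 15 µM wells receive 2%, 4% and 6%, while the reference wells receive none.

Jurkat cells generally tolerate roughly 0.1 to 0.5% DMSO over several days. Around 2% impairs growth and alters transcription, and 8% for 72 hours should kill most of them. The cells will already have spent a day in it when TNF-α arrives. Loading equal protein corrects for having fewer healthy cells, but it cannot correct for protein from dying cells that no longer make luciferase. Because solvent rises in step with drug, the damage will also resemble a convincing dose response.

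M3814 could itself slow growth or act on other targets at 20 µM, which is well above what is usually needed to inhibit the kinase in cells. Modest slowing would be largely absorbed by protein normalisation, and any drug toxicity is likely to be small beside that of the solvent. It becomes worth checking once the DMSO is reduced.

The inhibition at 20 µM will therefore greatly exceed one third, probably approaching 100%. It could even pass 100% if the signal falls below that of untreated cells, or there may be too little protein to assay. It will mainly report DMSO toxicity, and a matched 8% vehicle control would not rescue it because almost no response would remain to inhibit. She should prepare a 10 to 20 mM stock, hold DMSO at the same 0.1 to 0.2% in every well including both references, and measure viability at harvest. Adding lower doses would let her look for a plateau of inhibition in healthy cells.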